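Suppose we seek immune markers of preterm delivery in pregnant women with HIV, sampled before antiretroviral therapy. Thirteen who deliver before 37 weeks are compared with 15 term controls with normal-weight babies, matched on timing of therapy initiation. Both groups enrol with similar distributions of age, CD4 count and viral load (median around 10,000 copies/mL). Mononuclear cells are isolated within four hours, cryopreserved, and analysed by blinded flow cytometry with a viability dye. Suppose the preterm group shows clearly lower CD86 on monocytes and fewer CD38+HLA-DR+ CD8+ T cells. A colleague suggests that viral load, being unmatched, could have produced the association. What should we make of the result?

Your colleague's suggestion has a sound basis, since viraemia drives CD38 and HLA-DR expression on CD8+ T cells and can alter monocyte phenotype. To produce your result, though, viral load would have to differ between the groups, with the preterm women having substantially less virus. You have similar distributions in both, along with similar CD4 counts and ages. Matching is only one way of achieving that balance, and it counts just as much when it arises without matching. Some residual difference is possible among 28 women, but activation rises fairly gradually with log viral load, so a clear separation would probably need a several-fold imbalance that you would see in the enrolment data. Treatment cannot have caused the marker differences either, because sampling preceded it.

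I also considered sample handling, since freezing and thawing can change monocyte recovery and CD86 staining. That would have to affect the preterm samples selectively, and to lower a T cell measure as well. With prompt isolation, the same preservation method, dead-cell exclusion and blinded analysis, there is little reason to expect such a bias.

I would take the result as a real association in this cohort: women who went on to deliver preterm had lower monocyte CD86 and less CD8+ T cell activation before therapy, and viral load is an unlikely explanation. Plotting each marker against log viral load, with the groups distinguished, should show your colleague that the gap persists at comparable loads. These are reasonable candidate markers, although the comparison does not establish that lower activation causes preterm delivery or how well it would predict an individual woman's outcome.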